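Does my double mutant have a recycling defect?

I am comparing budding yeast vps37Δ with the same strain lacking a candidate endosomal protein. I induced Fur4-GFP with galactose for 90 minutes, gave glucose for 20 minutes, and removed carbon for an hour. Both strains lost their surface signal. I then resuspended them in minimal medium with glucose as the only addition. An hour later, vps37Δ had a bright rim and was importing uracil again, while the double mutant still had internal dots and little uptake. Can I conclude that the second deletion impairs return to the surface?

Best answer: You stopped expression with glucose and refed with glucose alone, so these cells never saw cycloheximide. That drug is the first thing to look for when Fur4 fails to come back. At 0.1 mg/ml it prevents detectable recycling even in vps37Δ, and a negative result in its presence would say nothing about your gene. Your protocol is free of that problem, and the recovering parent shows that your conditions permit recycling. The straightforward reading is right.

Go ahead and quantify it in the usual way.

1. Grow independent cultures of both strains side by side, keeping your 90-minute induction and 20-minute glucose chase.
2. Measure radiolabeled uracil uptake in each culture just before removing carbon.
3. Starve for about 60 minutes, and confirm that the rim has disappeared.
4. Restore glucose, then take images and uptake readings at about 3, 10, 30 and 60 minutes.
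5. Calculate 100 × uptake / pre-starvation uptake, using each culture's own baseline so that differences in expression do not pass for differences in recovery.
6. Plot those percentages against time, showing the spread among cultures, and check that the rim returns as activity rises.

Keep vps37Δ as the reference. Wild-type cells deliver internalized Fur4 to the vacuole, so they would be no use as a positive control. In the double mutant, also record where the fluorescence sits at each time. Persistent dots outside the vacuole fit a permease that is still available but fails to travel back.

If the difference holds across cultures, report that the deletion impairs the return of Fur4 to the plasma membrane in the vps37Δ background during the first hour of refeeding. Whether your protein acts directly in that route is a separate question, but the assay needs no redesign.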